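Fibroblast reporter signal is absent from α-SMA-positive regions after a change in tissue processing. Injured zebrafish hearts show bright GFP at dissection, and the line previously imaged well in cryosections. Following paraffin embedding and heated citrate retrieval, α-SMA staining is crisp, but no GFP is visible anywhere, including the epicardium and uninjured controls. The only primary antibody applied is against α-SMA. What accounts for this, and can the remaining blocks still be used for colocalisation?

Paraffin processing has almost certainly destroyed the GFP fluorescence. Alcohols, xylene, hot wax and heated retrieval denature the protein, and nothing in your protocol detects it once it stops fluorescing. The blank epicardium and uninjured controls show that the loss is technical, so these slides say nothing about whether the α-SMA-positive cells express the reporter.

The blocks should still be usable, because GFP generally remains detectable by antibody. I would proceed as follows.

1. Cut fresh 5 µm sections onto charged slides, dewax and retrieve in citrate at pH 6 for 15 to 20 minutes at about 95°C.
2. Block for an hour in 5% normal serum, then incubate overnight at 4°C with your α-SMA antibody and a paraffin-validated anti-GFP from a different host. A chicken polyclonal at about 1:500 is a good starting point.
3. Apply cross-adsorbed secondaries at about 1:500 for an hour. Put GFP in far-red, since myocardium, clot and red cells autofluoresce strongly in green.
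4. Pilot this on an uninjured reporter heart, alongside a no-primary section and, ideally, a non-transgenic heart. Recovery of the expected epicardial pattern confirms the explanation before you use valuable injured sections.

If the signal is weak, try Tris-EDTA at pH 9, checking that α-SMA still stains well, and then tyramide amplification. If it remains absent, prolonged fixation may have masked the epitopes. You could then use RNAscope for gfp or col1a2 with α-SMA immunostaining, or return to cryosections for new hearts.

Score colocalisation cell by cell in confocal optical sections with DAPI, since projections can make neighbouring cells look double-positive. Exclude vessel walls and the bulbus, where smooth muscle normally expresses α-SMA.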